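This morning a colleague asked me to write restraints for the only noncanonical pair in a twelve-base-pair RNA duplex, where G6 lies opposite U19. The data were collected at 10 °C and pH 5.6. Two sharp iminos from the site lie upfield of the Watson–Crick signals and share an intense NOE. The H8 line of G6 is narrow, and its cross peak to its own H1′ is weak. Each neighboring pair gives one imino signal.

Can I take that weak cross peak at face value? I would hesitate if guanine faced guanine. Those partners can swap syn and anti roles in a Hoogsteen pair, broadening the syn NOE and showing two upfield iminos although only one is bonded. That would call for trapping with N1-methylguanosine and measuring C8.

Here the partner is uridine, so that swap between two guanines cannot occur. The narrow H8 and single neighboring signals give me no other reason to suspect hidden exchange. This looks like an ordinary G–U wobble, and I will treat it in the usual way.

First, I will verify the assignments along the sequential NOE walk and the imino connections to the flanking pairs. Both wobble iminos bond to carbonyls, which explains their upfield positions. They also lie close together, which explains their intense mutual NOE.

Second, I will integrate the G6 H1′–H8 peak at a short mixing time to limit spin diffusion. Using cytosine H5–H6 at about 2.45 Å, I can calculate r = 2.45 Å × [I(reference)/I]^(1/6). I expect something near the anti value of 3.7 Å, well above the syn value of 2.5 Å. Provided that holds and U19 shows normal helical contacts, I will restrain both residues to anti with generous bounds.

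Third, I will enter the two wobble hydrogen bonds, from the G6 imino to U19 O2 and from the U19 imino to G6 O6. I will use C3′-endo sugars wherever small H1′–H2′ couplings support them, and leave the local backbone enough freedom to accommodate the wobble.

Finally, I will calculate one ensemble and inspect the violations around the pair. No modified strand is needed. In fact, methylating G6 at N1 would remove a donor that this pair uses, and would probably disrupt what I have been asked to describe.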